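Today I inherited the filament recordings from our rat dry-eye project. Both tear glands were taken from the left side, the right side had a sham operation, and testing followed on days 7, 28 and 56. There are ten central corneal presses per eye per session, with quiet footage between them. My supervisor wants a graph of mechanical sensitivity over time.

I need to decide which blinks count. Day 7 concerns me most, because operated eyes may blink less under the filament yet often blink once it lifts. Lumping those together could put that point on the wrong side of sham.

With eye identities hidden, I'll log touchdown and withdrawal frames, since a fixed delay cannot follow variable holds. Closure starting during contact counts as pressure, even if it knocks the tip away. A new closure within about half a second of withdrawal counts as release. That cutoff is untested, so I'll pilot it first.

Each valid press becomes pressure only, release only, both or neither. My main curve will be 100 × (pressure only + both) / valid presses. I'll also graph the release-only percentage and their total.

Sham responses should sit near half, and matching quiet intervals will show chance blinking. The reversal is not well established, so I'll see whether my curves diverge. If so, I'll report each change without guessing why release blinks occur, and ask about nerve staining.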